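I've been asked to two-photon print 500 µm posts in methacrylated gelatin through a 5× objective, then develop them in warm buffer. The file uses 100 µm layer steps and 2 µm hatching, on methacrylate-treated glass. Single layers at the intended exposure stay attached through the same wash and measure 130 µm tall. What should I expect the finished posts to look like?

The obvious fear is that the exposure is too low for anything to last, but single layers already withstand the wash.

What bothers me more is that a lone layer's dimensions are standing in for the strength of an assembly. Light fades away from a focus, so the outskirts of each written volume are probably less crosslinked than its centre. An assembly connected only through those outskirts may come apart when uncured material is removed.

My 30 µm of overlap lies entirely at the tips of the voxels. I therefore suspect that I'll get short or leaning posts, or lose some, and be tempted to blame the gelatin. In a lactide-caprolactone resin under a 4× objective, single layers overstate usable spacing roughly fivefold, and heavier exposure doesn't repair the stacks. I can't assume that factor for a hydrogel.

So I'll print blocks of the full 500 µm height at steps from 10 to 100 µm, at a few powers and speeds, wash them as planned, and image them side-on in buffer. If I'm right, the wide steps should fail while tighter ones stand. I'll keep the widest step that reliably gives the right shape and height, and look for time savings in scan speed.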